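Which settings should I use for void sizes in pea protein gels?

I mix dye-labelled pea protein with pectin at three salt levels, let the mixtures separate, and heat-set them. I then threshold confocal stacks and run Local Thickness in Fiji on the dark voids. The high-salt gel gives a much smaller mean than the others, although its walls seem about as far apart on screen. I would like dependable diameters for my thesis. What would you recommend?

**Accepted answer**

The natural first move is to sweep the threshold or train a pixel classifier. Neither helps if the voids contain small beads of protein, which can get caught there as the mixture coarsens. Any good classifier will keep them. Local Thickness must then squeeze its spheres between bead and wall, and one speck near the middle can cost about half the inscribed diameter. This may happen at only one salt level, imitating a salt effect.

Page through your stacks to see whether such beads are present. If so, duplicate each mask, identify the separate protein objects in 3D, and convert those wholly surrounded by void into void. Judge objects on the image border yourself. Don't use Fill Holes on individual slices, because it also removes strands crossing the plane. Note the volume converted, and rerun every salt level identically.

This workaround is not well validated, so also draw lines across voids from wall to wall, straight through any beads. Do that in bead-free gels too, to learn how far manual and automatic values normally differ.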